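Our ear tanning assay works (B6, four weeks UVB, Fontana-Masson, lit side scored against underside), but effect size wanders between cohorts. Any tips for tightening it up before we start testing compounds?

My first bet is variation in delivered UVB. Lamps drift with age and temperature, and output drops toward the tube ends. Warm them up for 10 minutes, measure at ear height with a UVB radiometer each session, and adjust the time to give a fixed dose. Rotate positions and expose mice in individual compartments, since huddling shades the ears.

Next I'd stop using the underside as a reference. It catches reflected light, varies with ear posture and differs from the top at baseline, so a ratio can magnify noise. In B6 ears, repeated UVB can also lower underside dermal melanin while the lit side gains, inflating the ratio even if the dermal total barely changes. That may not hold at every dose, so include sham mice in every cohort and compare each side and their sum with the shams. Use a matte black floor and make lit side epidermal melanin the primary endpoint. Plotting the two surfaces separately for your old cohorts will quickly show which one wanders.

Staining is the other big candidate. Recut a few blocks from a strong and a weak cohort and stain them together. If the gap closes, it was the histology. From then on, fix the silver time and temperature, time the gold toning, and put a reference section in every run. If the gap persists, look at dose and animals, matching sex, age, supplier and substrain, and excluding tagged or scratched ears.

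Sample at a fixed distance from the ear tip and a fixed interval after the last exposure. Score blind, with locked camera settings and one threshold, averaging three or so spaced sections per mouse. Report melanin area per millimeter of epidermis, because UVB thickens it and distorts percent area, and keep dermal pigment separate.

Before testing compounds, run sham plus three UVB doses, about six mice each, and choose one giving roughly half to two thirds of the maximal tan without scabbing. Use that variance to size your groups, and spread every treatment and vehicle across cohorts, with cohort as a block in the analysis. Apply topicals after exposure unless you want to measure sunscreen effects too.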